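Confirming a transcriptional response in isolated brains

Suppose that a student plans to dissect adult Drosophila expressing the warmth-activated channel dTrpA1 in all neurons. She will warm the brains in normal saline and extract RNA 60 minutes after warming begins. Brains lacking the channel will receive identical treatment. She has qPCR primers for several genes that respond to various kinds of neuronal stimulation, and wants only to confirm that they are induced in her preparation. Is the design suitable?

The design is suitable. A one-hour harvest causes trouble when dissected adult brains are depolarized with high KCl. Under that treatment, hr38 and sr have risen only about twofold and most responding genes are stress genes, so collection is put back to 90 minutes.

This student's brains remain in normal saline, and their neurons are fired through dTrpA1. Thermogenetic stimulation, even after dissection, brings several common activity genes about as far in an hour as potassium brings them in an hour and a half. Removing the brain from the animal is therefore no reason in itself to wait longer, and induction of such genes is all that she needs to show.

The analysis is ordinary relative qPCR. For each sample, she subtracts the reference gene's Ct from the target's Ct to obtain ΔCt. Subtracting the mean ΔCt of the warmed, channel-free brains gives ΔΔCt, and fold induction is 2^(−ΔΔCt). Those controls already account for heat and time in the dish. She should harvest at 60 minutes as planned.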